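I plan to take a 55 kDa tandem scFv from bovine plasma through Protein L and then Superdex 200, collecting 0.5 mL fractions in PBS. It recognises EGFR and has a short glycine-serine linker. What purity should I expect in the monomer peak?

**Best answer:** You are identifying a peak by its size, and different molecules of one size merge under the expected name. A fatty-acid-linked oligonucleotide travels through sizing columns as though albumin carried it, yet that peak can persist without albumin, possibly thanks to a similarly sized carrier.

Your peak may likewise look purer than it is. Whatever the charts say, Protein L can bring along bovine IgG, albumin–product complexes and roughly 50 kDa kappa chains, and those chains coelute with monomer.

Pass the neutralized eluate over Protein G first, keeping the flow-through. It retains most IgG, and your product has no Fc for it to hold. After sizing, discard the dimer shoulder and compare silver-stained fractions with and without reduction. Pool those with the least 50 kDa material that drops to 25 kDa.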